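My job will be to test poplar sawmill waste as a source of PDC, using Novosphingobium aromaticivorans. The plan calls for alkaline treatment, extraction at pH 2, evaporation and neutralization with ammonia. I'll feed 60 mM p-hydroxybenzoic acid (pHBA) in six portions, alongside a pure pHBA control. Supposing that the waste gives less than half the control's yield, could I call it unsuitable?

The two arms match in substrate, but only one contains an unselected collection of acids. Each of those acquires a counterion on neutralization, so I'd also be comparing salt loads created by my own preparation.

The control brings 60 mM ammonium. The oil can bring four times that, probably because of co-extracted acids, and trouble starts around 100 mM. Its other aromatics won't compensate. I could therefore reject perfectly good sawdust.

A fair test needs a different feed. I'll extract into ethyl acetate at pH 5.5, confirm recovery, return the pHBA to plain water through repeated washes, and concentrate it. After neutralizing, I want about 1.1 ammonium per pHBA. I'll lower both arms to 45 mM, and judge the waste only if total ammonium, counting pH control, stays below 100 mM.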